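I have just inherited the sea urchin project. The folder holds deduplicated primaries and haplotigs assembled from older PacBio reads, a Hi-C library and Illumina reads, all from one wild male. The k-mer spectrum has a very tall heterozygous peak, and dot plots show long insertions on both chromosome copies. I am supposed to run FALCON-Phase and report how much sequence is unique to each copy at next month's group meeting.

A haplotig end unique to one chromosome copy has nothing to align to on the primary. FALCON-Phase keeps only aligned spans, so I could lose megabases of exactly what I am counting. Unless default mincing loses little, I will make the placement script output zero and full length as each placed haplotig's coordinates, using alignment just for location. Merqury should then show hardly more missing half-depth k-mers across both phases than in my input. My tally will come from unzip-style haplotigs aligned to phased primaries, since pseudohaplotypes duplicate primary sequence wherever haplotigs are missing.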